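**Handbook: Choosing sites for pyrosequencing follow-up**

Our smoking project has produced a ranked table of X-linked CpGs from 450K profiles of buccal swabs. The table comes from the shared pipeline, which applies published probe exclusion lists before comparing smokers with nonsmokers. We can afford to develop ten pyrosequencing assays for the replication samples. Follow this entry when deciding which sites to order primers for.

1. Count each pipeline list's probes by chromosome against the manifest, because overall removal rates do not show X coverage. Chen 2013 includes X and Y in its cross-reactive list but neither in its polymorphic list.
2. If the polymorphic X count is zero, refilter with a recent annotation covering the X. Otherwise, you may spend assays on genotype artifacts.
3. Confirm that roughly 150–180 X probes are flagged at allele frequencies above 1%, which indicates that the filter worked.
4. Rerank before ordering, and log the annotation version so that the selection can be reproduced.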